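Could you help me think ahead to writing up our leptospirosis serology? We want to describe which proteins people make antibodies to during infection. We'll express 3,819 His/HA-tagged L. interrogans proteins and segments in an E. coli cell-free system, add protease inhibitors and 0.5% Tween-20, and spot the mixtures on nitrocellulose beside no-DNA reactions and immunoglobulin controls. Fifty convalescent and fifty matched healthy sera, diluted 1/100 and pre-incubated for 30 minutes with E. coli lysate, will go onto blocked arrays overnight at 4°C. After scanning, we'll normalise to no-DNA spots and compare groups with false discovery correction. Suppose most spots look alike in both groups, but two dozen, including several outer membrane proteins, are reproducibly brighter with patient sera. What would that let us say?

Each spot contains a little leptospiral protein in a large excess of E. coli material, so the first question is whether patient antibodies could be binding that material, giving hits that would vanish on purification. The same mixture is present in the no-DNA controls and thousands of other spots, however, and lysate pre-incubation absorbs much of the reactivity. Stronger anti-E. coli responses in patients would brighten spots broadly. To explain two dozen reproducible hits, the background would have to be specific both to those templates and to patients, which is unlikely. The shared His and HA tags fail as an explanation for the same reason. Outer membrane proteins are also plausible targets of a real response.

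A second concern is that cell-free expression does not reproduce every native fold or lipid modification, and some products will express poorly. This probably hides some real antigens, especially those with conformational epitopes. Tag staining can identify missing or truncated products, although it cannot establish folding. These losses shorten the list without undermining the positive findings, since both groups encounter the same preparations.

The result would support saying that convalescent leptospirosis patients have greater antibody reactivity than matched healthy people to a small, identifiable set of L. interrogans proteins or segments, including several outer membrane proteins. The likeliest reading is that infection elicited or boosted those antibodies, and most strong hits should persist with purified antigen. The write-up should give the isotype detected, each effect size and the fraction of patients responding, counting segments of the same protein together. Spots that look alike show no detectable difference in this format, which does not prove that those proteins are never recognised. Protection, early diagnostic value and specificity against other febrile illnesses would need separate work, but the intended description of antibody targets stands.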